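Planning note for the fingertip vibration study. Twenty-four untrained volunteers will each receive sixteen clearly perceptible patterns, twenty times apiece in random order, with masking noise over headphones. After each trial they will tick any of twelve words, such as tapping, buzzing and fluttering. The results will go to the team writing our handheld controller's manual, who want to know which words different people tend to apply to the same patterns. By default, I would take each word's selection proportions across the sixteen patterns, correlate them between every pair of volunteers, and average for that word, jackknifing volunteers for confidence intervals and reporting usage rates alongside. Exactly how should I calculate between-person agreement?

For each word, every volunteer supplies sixteen proportions, each based on twenty trials. Correlating two such profiles asks whether both people favour that word for the same patterns. A general tendency to tick more boxes does not itself create a correlation, random order spreads adaptation and fatigue across patterns, and masking noise limits agreement based on sound.

Words will also differ in how reliably each person uses them. With independent trials, a proportion has a standard error of at most about 0.11. At that noise level, identical underlying profiles with a standard deviation of 0.30 across patterns would correlate at about 0.88, whereas profiles with a standard deviation of 0.10 would reach only about 0.44. A low correlation therefore need not mean that people understand a word differently. That would matter for a study of meaning, but a word that is applied erratically or barely distinguishes the patterns is also a poor choice for a manual. Correcting for reliability could promote exactly those words. The accompanying usage rates will identify words that are rarely chosen or applied to nearly everything.

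The calculation for each word starts with the Pearson correlation across the sixteen patterns for all 276 volunteer pairs, followed by their mean. A volunteer with a constant profile, usually from never choosing the word, gives undefined correlations, so those pairs are omitted and the number of contributing volunteers is stated. Because pairs share people, uncertainty comes from dropping each volunteer in turn and recomputing the mean. With all 24 contributing, the standard error is the square root of 23/24 times the sum of squared deviations of those estimates from their average. An approximate 95% interval is the full-sample mean plus or minus 2.07 standard errors, with both factors adjusted if fewer contribute.

For choosing the manual's vocabulary, this carries little risk of misleading the writers. The default calculation should go ahead, uncorrected and with usage rates alongside.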